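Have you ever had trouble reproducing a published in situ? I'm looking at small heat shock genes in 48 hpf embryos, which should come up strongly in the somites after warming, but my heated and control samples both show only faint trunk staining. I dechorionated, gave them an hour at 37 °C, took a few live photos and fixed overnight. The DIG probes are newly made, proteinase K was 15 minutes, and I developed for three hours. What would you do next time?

I'd suspect detection first, since the probes are untested and equal, faint staining may just be background. Weak induction comes next, especially if tricaine for the photos went in before heating. To separate them, save 15 heated and 15 control embryos for qPCR, and run a proven muscle probe and a sense control alongside your in situ.

1. If the proven probe works and qPCR shows induction, check your new probes. Confirm the insert and antisense orientation, and look for intact RNA on a gel. Use about 0.5 to 1 ng/µl at 65 to 70 °C.

2. If the proven probe is weak too, improve permeabilization. Fifteen minutes is light for 48 hpf at 10 µg/ml proteinase K, so compare 20, 30 and 40 minutes, then refix for 20.

3. If staining is faint but clean, develop longer, continuing overnight at 4 °C if needed. Stop heated and control samples together.

4. If qPCR shows no induction, transfer embryos into prewarmed medium in a water bath, since dishes in an air incubator warm slowly. Compare 37 and 39 °C, with hsp70l as a positive control.

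Heat without tricaine, which can block hspb11 reporter induction, apparently by stopping the muscle activity that warming provokes. Whether endogenous transcripts behave likewise is uncertain, so if you used it, compare heated and control embryos with and without it.

Fix straight after heating and photograph separate siblings, so delay can't affect the result. If hsp70l rises but your genes don't, check the published protocol's exact stage and recovery time, because small heat shock genes differ considerably in inducibility.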